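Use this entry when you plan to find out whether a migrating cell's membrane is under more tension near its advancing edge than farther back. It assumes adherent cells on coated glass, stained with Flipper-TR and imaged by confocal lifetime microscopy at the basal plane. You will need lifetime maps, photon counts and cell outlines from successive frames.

In these images, the outer 1–2 µm reads high even at retracting or actin-arrested edges. Edge-minus-interior lifetime can therefore inflate or imitate a protrusion-driven gradient, which extends over 10 µm inward.

1. Plot lifetime against distance from protruding and retracting edges separately, to reveal what they share.
2. If both have rims and only the protruding profile keeps falling, measure beyond the rim to isolate that decline.
3. First try fitting a line from 2–3 to 10–12 µm inward. This window is untested, so adjust it to where your profile runs straight.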